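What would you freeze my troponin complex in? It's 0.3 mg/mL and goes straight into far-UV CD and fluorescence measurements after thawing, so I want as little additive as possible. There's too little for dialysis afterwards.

I'd use 10 mM potassium phosphate at pH 7, 150 mM KCl and 0.5 mM TCEP, with no cryoprotectant. Keep the salt, because troponin can aggregate without it. In a 1 mm cell you should reach about 200 to 205 nm, covering both helix bands. If you're adding calcium, use 10 mM Tris at pH 7.5 instead to avoid precipitation. If your current buffer is similar, freeze it as it is.

Snap-freeze single-use aliquots in low-binding tubes and store at −80 °C. Thaw quickly, spin, recheck the concentration and blank against matching buffer.

Test one aliquot against unfrozen protein first. If you lose signal, add 5% high-purity glycerol before freezing, which suits both measurements and needn't be removed. If you try less, judge it by A280 after spinning, since a low dose may steady light scattering without keeping the protein soluble.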